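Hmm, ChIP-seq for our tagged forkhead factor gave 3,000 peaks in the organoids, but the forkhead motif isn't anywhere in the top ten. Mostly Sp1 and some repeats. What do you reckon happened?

I reckon your peak list is dominated by open promoters and repeat artefacts. Sp1 is typical of CpG island promoters, which turn up nonspecifically in weak ChIPs, whereas forkhead factors mostly bind distal enhancers.

The quickest check is to split the peaks into promoter and distal sets, then test a known forkhead matrix with CentriMo on 500 bases around the summits. Look at a few known targets in the browser too.

- If distal peaks show central enrichment, the ChIP worked and the motif was swamped. Remove blacklisted regions, mask repeats, and rerun STREME or HOMER on 100 to 200 bases around the best 500 to 1,000 distal summits, with GC-matched controls.
- If there's no enrichment and known targets are flat, suspect a poor pulldown. Call peaks against a tag ChIP from untagged organoids, since input won't capture antibody background, and see what survives across replicates.
- If strong, reproducible, tag-dependent peaks still lack the motif, consider recruitment through a partner, or a tag that disrupts DNA binding.

Before repeating, confirm that the protein is full length and nuclear, remove the Matrigel thoroughly before fixing, and check two or three targets by qPCR before sequencing. If material is limiting, CUT&RUN is a good alternative, again with the untagged control.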